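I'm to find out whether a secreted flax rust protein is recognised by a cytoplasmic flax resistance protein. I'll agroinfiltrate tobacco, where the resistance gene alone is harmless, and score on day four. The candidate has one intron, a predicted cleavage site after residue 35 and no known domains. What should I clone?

The usual fear is a receptor that kills leaves unprovoked, but this one is quiet alone. I'm less sure about trimming off the secretion signal, which assumes that a deletion removes exactly one job. Jobs share parts, so broad changes often remove two. Replacing all the aromatic residues in TDP43's disordered segments stops droplet formation, but also takes out tryptophans separately needed for splicing.

My 35 residues might likewise include some that keep the protein stable or recognisable. I'd see a green leaf and wrongly drop the candidate.

With rust effectors, cutting that far in can erase a response that is strong with just four more residues, or with nothing removed. Yet some work only without their signal peptide, so I can't simply leave it on. I'll get the complete spliced coding sequence and express it beside deletions of 20, 26, 31 and 35 residues, each given a start codon. All go into one vector, tested with and without the resistance gene, next to a known recognised pair.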